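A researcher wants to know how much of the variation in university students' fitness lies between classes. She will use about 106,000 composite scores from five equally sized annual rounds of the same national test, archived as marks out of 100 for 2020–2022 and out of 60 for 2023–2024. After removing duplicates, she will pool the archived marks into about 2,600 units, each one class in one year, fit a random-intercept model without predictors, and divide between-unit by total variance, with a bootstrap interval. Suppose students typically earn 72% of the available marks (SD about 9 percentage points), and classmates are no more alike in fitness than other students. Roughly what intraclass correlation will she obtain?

The intraclass correlation is designed for measurements on one common scale, where a difference between unit means reflects a difference between their members. These archived marks lack that property. Each unit belongs to one year, so everyone in it shares a denominator, and the model will count the change of scale as variation between classes.

Three fifths of the records will average 72 with an SD of 9, and two fifths will average 43.2 with an SD of 5.4. The 28.8-mark gap gives a between-unit variance of about 0.6 × 0.4 × 28.8², or 199. The pooled within-unit variance is about 0.6 × 81 + 0.4 × 29, or 60. Chance differences among classes of about 41 add essentially nothing, because the model allows for them. The bootstrap will not expose the problem, since every resample contains the same mixture of scales.

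You should therefore expect about 199/259, or roughly 0.77, with a narrow interval, even though the true class clustering is zero. Convert every mark to a percentage of its year's maximum before fitting, and the estimate should fall to about zero. Adding year as a fixed effect would also remove the gap, but would leave unequal variances, so rescale first.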